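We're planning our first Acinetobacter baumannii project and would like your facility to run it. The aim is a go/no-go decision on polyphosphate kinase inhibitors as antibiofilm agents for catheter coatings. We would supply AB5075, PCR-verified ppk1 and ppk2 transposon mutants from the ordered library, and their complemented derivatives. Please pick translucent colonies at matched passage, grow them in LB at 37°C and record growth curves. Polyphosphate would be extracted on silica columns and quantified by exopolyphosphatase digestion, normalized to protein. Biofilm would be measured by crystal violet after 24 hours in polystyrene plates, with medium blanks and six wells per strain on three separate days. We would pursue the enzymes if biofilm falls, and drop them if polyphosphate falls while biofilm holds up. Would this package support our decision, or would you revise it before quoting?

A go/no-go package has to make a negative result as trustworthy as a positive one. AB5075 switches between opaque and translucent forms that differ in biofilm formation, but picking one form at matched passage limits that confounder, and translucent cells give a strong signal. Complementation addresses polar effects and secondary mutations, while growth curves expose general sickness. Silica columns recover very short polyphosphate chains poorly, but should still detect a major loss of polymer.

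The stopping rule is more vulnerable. It treats one ppk1 mutant and one ppk2 mutant as covering the whole target. Could another copy remain? A fall in polyphosphate shows only that the disrupted gene feeds the bulk pool. Reasoning goes no further, but a small body of experimental data on A. baumannii indicates that it carries two PPK1 isoforms. PPK1B loss lowers polyphosphate yet can leave biofilm intact, whereas PPK1A loss can reduce biofilm without clearly lowering the pool. The mechanism is unknown and laboratories' results are mixed, so this needs checking in the supplied strain.

If the supplied mutant lacks PPK1B, the unchanged package could show less polyphosphate, normal biofilm and clean complementation. That would read as a convincing no-go, although the copy that matters for biofilm had never been touched.

The package should be revised before quoting. Identify both PPK1 genes by a protein similarity search, and test a mutant and complemented derivative of each alongside ppk2, with six wells on three days. A complemented biofilm defect should count as a go even with normal polyphosphate. If every single mutant holds up, test a combined mutant before dropping the family.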